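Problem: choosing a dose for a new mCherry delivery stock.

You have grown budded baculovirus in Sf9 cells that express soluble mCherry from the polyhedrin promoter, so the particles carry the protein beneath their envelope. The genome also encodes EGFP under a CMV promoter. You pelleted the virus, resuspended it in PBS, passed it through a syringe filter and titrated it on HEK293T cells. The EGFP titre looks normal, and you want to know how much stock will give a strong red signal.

Check protein delivery before choosing a dose. Filtering concentrated virus can remove much of its ability to deliver free protein while hardly changing its titre. The loose envelope probably tears and spills its contents, although this is unproven. EGFP shows only that the genome arrived.

The remedy is to remake the stock with filtration moved ahead of concentration.

1. Clear the culture at 4,000 × g for 10 minutes.
2. Filter the supernatant through 0.45 µm PVDF while it is still dilute. Some loss is possible here, but the resulting stocks deliver well.
3. Centrifuge in sterile tubes at 80,000 × g for 90 minutes.
4. Working aseptically, gently resuspend in 1 mL of ice-cold sterile PBS, pH 7.4, per 35 mL or so of supernatant.
5. Aliquot directly, with no second filtration. Refrigerate at 4 °C for up to two weeks, or freeze at −80 °C with 5% glycerol and recheck delivery on thawing.
6. Culture a sample for contamination, and remake the batch if anything grows.

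To set the dose, add serial dilutions to HEK293T cells and spin at 600 × g for 30 minutes. Use flow cytometry to read mCherry at 4–8 hours and EGFP in parallel wells at 24 hours. Transducing units per mL equal 0.1 × cell number ÷ the mL of stock that turns 10% of cells green. Choose your working volume from the red dose response.

If your facility insists on a final filtration, filter half of an unfiltered concentrate and compare the halves at equal, non-saturating transducing units per cell. Less red with the same green indicates cargo loss. You need this measurement because no standard correction or safe pore size is known, and neither slow flow nor a low-binding membrane can be assumed to help. The fluorescence of the stock itself will not reveal the damage, since escaped mCherry still glows.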